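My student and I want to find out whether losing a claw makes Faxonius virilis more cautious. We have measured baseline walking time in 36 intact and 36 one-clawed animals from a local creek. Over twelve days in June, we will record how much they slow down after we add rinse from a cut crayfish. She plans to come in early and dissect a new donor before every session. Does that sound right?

Have her dissect just once. Pooling cut-site rinse from three donors, including both sexes, saves nine animals and stops the stimulus changing with each session's donor. She should filter it, freeze single-day tubes immediately at −20°C, and thaw one per session. Diluted to one donor per liter, it is dosed at 20 mL per 10 L of tank water within about 3.5 hours. Frozen stock remains effective for around a month. Findings elsewhere are inconsistent, however, so intersperse water trials and check that the cue keeps suppressing walking more than water does.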